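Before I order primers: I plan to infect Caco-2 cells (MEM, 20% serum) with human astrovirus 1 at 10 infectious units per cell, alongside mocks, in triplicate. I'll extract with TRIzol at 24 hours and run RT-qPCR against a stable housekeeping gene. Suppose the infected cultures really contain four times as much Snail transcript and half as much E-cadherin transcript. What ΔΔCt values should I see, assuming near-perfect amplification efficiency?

I start with the arithmetic. At near-perfect efficiency, each cycle doubles the product, so relative expression is 2 raised to the power of minus ΔΔCt. Four times as much transcript crosses the threshold two cycles earlier, and half as much crosses one cycle later.

If I imagine getting the wrong numbers despite tidy triplicates and a steady reference, my first suspect is genomic DNA carried through the TRIzol extraction. Snail may be weakly expressed in epithelial Caco-2 cells, and DNA would add a similar background to both groups without disturbing an abundant housekeeping transcript. Background equal to the mock Snail signal would turn a fourfold rise into 2.5-fold, or about −1.3 cycles. With clean phase separation, DNase treatment and primers that span an exon junction, I expect far less. A no-RT signal at least five cycles later than the sample would mean roughly 3% background or less, shifting the answer by only a few hundredths of a cycle.

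I also wonder about the 20% serum, because astrovirus depends on trypsin activation and serum inhibits trypsin. However, an activated inoculum adsorbed without serum at 10 infectious units per cell should reach nearly all susceptible cells in the first round, so further spread is unnecessary. In any case, the stated changes are already present in the cultures as a whole, so I have no correction to make for uninfected cells.

Taking ΔCt as target minus housekeeping gene, and ΔΔCt as infected minus mock, I expect about −2 for Snail and +1 for E-cadherin, give or take a few tenths of a cycle. I would go ahead and order junction-spanning primers for human SNAI1 and CDH1, checking their specificity against the genome.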